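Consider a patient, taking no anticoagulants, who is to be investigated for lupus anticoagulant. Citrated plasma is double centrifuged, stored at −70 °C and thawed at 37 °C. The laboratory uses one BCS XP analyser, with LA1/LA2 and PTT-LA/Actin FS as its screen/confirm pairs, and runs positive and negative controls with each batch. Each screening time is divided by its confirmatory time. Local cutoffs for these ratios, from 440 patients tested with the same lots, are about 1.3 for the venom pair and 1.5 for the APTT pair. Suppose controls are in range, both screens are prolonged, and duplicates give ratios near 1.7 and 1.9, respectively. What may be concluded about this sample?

Lupus anticoagulant prolongs clotting when phospholipid is scarce, as in the screening reagents, and has much less effect in the phospholipid-rich confirmatory reagents. A high screen/confirm ratio therefore demonstrates phospholipid-dependent inhibition.

These ratios have not been normalized to pooled normal plasma, so we might wonder whether drift could have carried them over the cutoffs. Normalization mainly corrects for differences between lots, instruments and runs. Here, the cutoffs come from the same lots and analyser, and the controls are in range. The remaining run-to-run variation is typically a few percent, whereas 1.7 and 1.9 exceed their cutoffs by roughly 30% and 27%. Drift could reclassify a borderline sample, but cannot reasonably explain two margins this large.

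The sample is positive for lupus anticoagulant in both the venom and APTT systems. A second positive sample at least 12 weeks later is needed to establish persistence, and a diagnosis of antiphospholipid syndrome also requires the relevant clinical features.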